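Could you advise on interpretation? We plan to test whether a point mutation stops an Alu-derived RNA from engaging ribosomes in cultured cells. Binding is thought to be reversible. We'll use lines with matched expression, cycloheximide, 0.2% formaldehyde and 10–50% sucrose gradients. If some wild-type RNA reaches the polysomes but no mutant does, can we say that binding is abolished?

The usual objection would be lower mutant expression, but your lines are matched. My concern is the long interval between breaking the cells and reading the result. During a separation, whatever releases fastest is lost most completely. Antibody mapping by electron microscopy can miss sites on an influenza antigen, possibly because weakly bound fragments drop off during purification.

Your mutant could similarly engage ribosomes in cells and just leave sooner in the tube. You would mistake weakened binding for none, and 0.2% formaldehyde doesn't exclude that.

Holding a labile RNA in place can require about 2% for 10 minutes at room temperature. Follow with glycine, then sonicate on ice for five 10-second rounds, as the fixed polysomes will hold up. Take both RNAs through 0, 0.5, 1, 2 and 3%, scoring the fraction at 40S and heavier regardless of peak broadening. Compare them where retention plateaus, or at the last dose that lyses well, and report the difference as comigration.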